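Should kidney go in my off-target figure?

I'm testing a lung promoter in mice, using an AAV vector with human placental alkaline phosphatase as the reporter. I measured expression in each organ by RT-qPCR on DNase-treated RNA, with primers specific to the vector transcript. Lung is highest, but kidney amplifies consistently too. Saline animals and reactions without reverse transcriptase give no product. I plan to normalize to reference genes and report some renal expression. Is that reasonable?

The usual approach with this reporter is to heat homogenates, add L-homoarginine and credit all remaining phosphatase activity to the vector, and its flaw is that mouse kidney can retain plenty of native activity. A high kidney value from that assay needs vehicle kidneys and independent confirmation before it means expression.

You measured the vector's transcript, though, and a native enzyme's heat stability has no bearing on PCR. Your saline samples show that the primers are not picking up mouse transcripts, while the reactions without reverse transcriptase argue against vector DNA carryover. Go ahead with your plan.

For each sample, calculate ΔCq as the reporter Cq minus the mean Cq of reference genes that are stable across your organs. Provided amplification efficiencies are close to 100%, plot 2^(−ΔCq) for each mouse and compare kidney with lung, giving a confidence interval. Keep kidney in the figure and describe it as off-target reporter transcription at the capsid, route and dose you used.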